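When you implant a hydrogel that bone cells have mineralized in culture, it is unsafe to assume that the mineral will persist and that late CT scans will give the strongest signal. Under mouse skin, precultured gelatin methacryloyl (GelMA) carrying human osteoprogenitors loses its mineral and forms no bone without added BMP-2. Expect a signal for about three weeks and none after about five, although that timing rests on limited observation.

For a lasting target, load each 65 µL gel with 22.5 µg BMP-2 in 40 µL fibrin glue at implantation, treating that dose as a starting value. Mineralized volume then grows for about two months, and the implant forms bone with marrow. This bone is a human-mouse hybrid with a mouse-derived shell, and whether the original mineral survives within it is unknown.

For early visibility, begin preculture with three days in growth medium containing 9 mM calcium chloride, 4.2 mM dipotassium phosphate, 100 µg/mL osteopontin and 25 mM HEPES. Then switch to osteogenic medium, for one or four weeks of culture in total. This makes GelMA implants given BMP-2 detectable by one week, but it does not make mineral last without BMP-2.

Subcutaneous tissue does not normally form bone, and BMP-2 induces it by recruiting and differentiating progenitors. Why the early signal fades is unsettled. The gel may hold enough cell-made growth factors to start mineralization but too little to sustain it, or mineral deposited in culture may simply dissolve or be cleared. Adding BMP-2 works under either explanation.

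If your system differs or you must omit BMP-2, scan a few implants without it at baseline and weekly through your intended endpoint, at a fixed threshold. Where the signal fades and BMP-2 is not an option, first try finishing measurements before the decline, by about week 3 in GelMA, remembering that a CT signal alone does not establish bone.

This pattern applies to 5% GelMA given the mineralization treatment and placed under the skin of male NSG mice. Cell-loaded, calcium phosphate-coated polycaprolactone scaffolds also need BMP-2 to form bone there, but offer no early signal without it. Lasting persistence is untested in other hydrogels, cell-free implants, bone defects, and female or immunocompetent hosts, so treat it as something to measure. Lower doses and other osteoinductive factors are also untested.

By default, add BMP-2 at implantation to any subcutaneous construct of this kind whose mineral must last.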